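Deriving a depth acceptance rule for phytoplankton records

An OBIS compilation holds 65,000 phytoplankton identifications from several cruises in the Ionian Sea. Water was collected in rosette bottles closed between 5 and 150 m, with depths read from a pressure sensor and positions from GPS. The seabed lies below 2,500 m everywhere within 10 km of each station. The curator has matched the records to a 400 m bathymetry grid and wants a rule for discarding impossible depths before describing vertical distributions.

Begin with how each number arises, taking depths as positive downward.

1. A sample is collected at height h above a seabed of true depth B. Its reported depth is S = B − h + e, where e is the recording error.

2. The grid supplies G = B + g, where g combines survey error, averaging within the pixel and the effect of an inaccurate position.

3. Subtraction gives d = S − G = −h + e − g. A valid record therefore appears to be underground whenever e − g exceeds h.

4. For bottom gear, h is nearly zero, and a tiny error is enough. This is a plausible, though untested, reason why pooled shelf data can lose about half of their depth-bearing records to a pixel comparison, with only about a twentieth of the survivors being benthic. A coarse test, asking only whether a record deeper than 500 m plots on the shallow side of that contour, ignores mismatches within a zone and may reject a fraction of a percent. With such data, the two tests must be run and reported separately.

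5. For these bottles, h is at least 2,500 − 150 = 2,350 m. Even a combined error of 200 m leaves d at −2,150 m or less, and moving a station by several kilometres still leaves it over deep water. Normal measurement error cannot make a valid sample fail.

6. The ordinary rule follows. Compute d, discard any record with d > 0 as a gross mistake, and use the remaining bottle records for the vertical distributions.

7. Count the discards. Rejection rates differ among datasets, and no general figure is well established, so confirm that yours is close to zero. Trace any cluster of failures to the cruise log, looking for wrong units or mistyped coordinates.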